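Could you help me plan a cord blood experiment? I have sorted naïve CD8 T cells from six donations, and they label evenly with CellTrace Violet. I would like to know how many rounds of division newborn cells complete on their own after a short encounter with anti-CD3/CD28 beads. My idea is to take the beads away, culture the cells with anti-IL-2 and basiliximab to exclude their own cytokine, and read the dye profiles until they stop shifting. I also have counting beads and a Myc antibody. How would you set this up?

Put recombinant IL-2 into the wells together with your blockers. With antibodies alone, the cells are likely to die just when you need them to define the plateau. In briefly activated human naïve T cells under this double blockade, about 30 U/mL improves survival while leaving division essentially unchanged, although it is roughly triple what the antibodies can neutralize. Weak signaling through the receptor's beta and gamma chains might explain this, but that is unproven.

The doses come from one laboratory, so pilot the following on your cord cells.

1. Stimulate labeled cells for 42 hours with one bead per cell and 100 U/mL IL-2.
2. Take off the beads, wash twice, and make a baseline count.
3. Set up your main wells in complete medium with 5 µg/mL anti-IL-2 (MQ1-17H12), 1 µg/mL basiliximab and 31.6 U/mL recombinant human IL-2. Keep the basiliximab, since IL-2 may extend division if CD25 is free.
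4. Prepare antibodies-only wells to test whether the supplement drives division, and plain-medium wells to show what the cells' own IL-2 does.
5. On each of the next four days, obtain absolute live counts per generation and stain for Myc.
6. Convert the count N_i in generation i to a cohort number, C_i = N_i/2^i. Follow survival as ΣC_i relative to baseline. Calculate mean division number as Σ(i × C_i)/ΣC_i, and take its highest value over time as your answer.
7. Accept the dose if late cohort totals exceed those with antibodies alone, Myc declines similarly, and mean divisions agree wherever both conditions have enough cells. If the supplemented cells divide further, use less IL-2.

Should you also compare survival between donations, look at all three conditions, because blocking and supplementing can both conceal differences in IL-2 production. For a difference seen only in plain medium, measure supernatant IL-2 and surface CD25 before calling it intrinsic.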